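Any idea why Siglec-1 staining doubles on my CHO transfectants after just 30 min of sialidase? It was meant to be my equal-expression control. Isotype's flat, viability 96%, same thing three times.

My best bet is epitope unmasking, especially if you're using clone 7-239. Siglec-1 binds the α2,3-linked sialic acids that CHO cells display, and these densely packed neighbours can hinder even a high-affinity antibody until you remove them. Thirty minutes is too short for new synthesis to plausibly double surface protein, so expression may well still be equal.

Three checks would sort it out:

- For human Siglec-1, try clone 7D2, in separate tubes since clones can compete. It also blocks ligand binding but should shift little with sialidase, though that needs confirming on your cells. Or stain an extracellular tag if you have one. A nearly unchanged signal points to masking and gives you your replacement control.
- Titrate the antibody on mock and treated cells. More antibody solves it only if the gap closes, since a plateau on mock cells doesn't prove every receptor is labelled.
- Lightly fix the cells before digestion, provided the epitope tolerates it. If the increase persists, you've excluded the less likely explanation that an internal pool is moving to the surface.

If you already have the nonbinding R116A mutant, include it. Losing the effect would implicate cis ligand binding, whereas keeping it suggests a general charge or steric effect.

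For the experiment itself, split one batch of cells into mock and sialidase arms so starting expression is equal, and check both afterwards with your replacement control. To compare different transfectants, use that control or stain a sialidase-treated aliquot of each, since with your current clone untreated wild type could look dimmer than an equally expressed binding mutant.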